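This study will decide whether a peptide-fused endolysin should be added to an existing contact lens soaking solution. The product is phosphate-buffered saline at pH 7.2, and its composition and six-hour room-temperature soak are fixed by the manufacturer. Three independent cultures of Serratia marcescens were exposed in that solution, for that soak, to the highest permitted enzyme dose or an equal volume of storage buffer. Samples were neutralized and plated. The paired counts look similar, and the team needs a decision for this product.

Similar counts arise when cells survive equally well with and without enzyme. When a screening buffer is chosen for convenience, that can conceal activity available in another buffer, at another pH or after longer exposure. Here the assay used the required formulation and soak, so activity elsewhere would not change the decision.

We will therefore calculate log10(control CFU/treated CFU) for each culture and compare the mean and its confidence interval with the preset acceptance threshold. If it falls short, we will reject the enzyme for this product, without claiming general inactivity.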